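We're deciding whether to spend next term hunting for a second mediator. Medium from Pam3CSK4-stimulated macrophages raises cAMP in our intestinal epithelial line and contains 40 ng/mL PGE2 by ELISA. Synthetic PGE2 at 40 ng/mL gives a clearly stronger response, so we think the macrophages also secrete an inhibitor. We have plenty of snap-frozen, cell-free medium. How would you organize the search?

First establish that you compared equal doses. A PGE2 ELISA can report notably more than is present, probably because other macrophage cyclooxygenase products bind the antibody. Your medium might be weaker simply because it holds less PGE2.

1. Send aliquots for liquid chromatography with tandem mass spectrometry, along with medium blanks and known PGE2 spikes. Specify a known 2–3 ng of PGE2-d4 per mL, added before extraction to account for losses.
2. Have the facility demonstrate separation of PGE2 from PGD2 with authentic standards, since both give m/z 351.2→271.1.
3. Get nanograms from the PGE2/PGE2-d4 area ratio and a concurrent standard curve, then divide by the volume extracted.
4. Repeat the ELISA on sister aliquots and take the ratio between methods. The overestimate is not seen consistently across labs, and a ratio near one would support your original dose.
5. Redo the cAMP comparison using the mass spectrometry concentration.

If the responses now agree, you need no inhibitor to explain them. If the medium remains weaker, fractionating it becomes worthwhile.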